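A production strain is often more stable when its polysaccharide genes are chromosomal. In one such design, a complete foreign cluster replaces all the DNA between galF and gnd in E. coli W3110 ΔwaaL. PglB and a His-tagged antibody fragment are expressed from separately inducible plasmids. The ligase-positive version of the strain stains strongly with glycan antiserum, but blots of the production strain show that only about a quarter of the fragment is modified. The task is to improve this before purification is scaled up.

The usual approach is to adjust expression and glycan supply, and its weakness is that it can overlook interference from the host. That matters in K-12 strains lacking only waaL, whose residual O-antigen genes suppress glycosylation in some systems. Low conversion in those strains justifies trying a wbbH-wbbL deletion first. Here, however, the native cluster lay between galF and gnd and was removed when the foreign one went in. The block is already gone, and ordinary optimisation is the right course.

1. Establish a reliable baseline. On an unsaturated anti-His blot, measure the complete ladder, G, and the unmodified fragment, U, subtracting background from each. Calculate G/(G+U). The ladder should react with glycan antiserum and disappear when PglB is omitted.

2. Check PglB expression, since a weak supply of this membrane enzyme can leave most acceptor untouched. Vary its inducer while holding carrier induction constant, and watch growth for signs of burden.

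3. At the best PglB setting, vary carrier induction. A fragment produced faster than it can be modified accumulates in the bare form. Confirm also that it reaches the periplasm, where transfer occurs.

4. Examine glycan supply. Staining of the ligase-positive strain proves that the polymer is made, but a single chromosomal copy may not make enough. Try changes in medium or cluster expression, and confirm that initiation and precursor genes, such as wecA, are intact.

5. Refine temperature and harvest time, preparing every sample in the same way so that the fractions are comparable.

6. Purify conjugate from the most promising conditions and measure its sugar per litre of culture. Reducing carrier expression may improve the fraction while leaving the amount of product unchanged or lower.

Adopt the condition that gives the most conjugate at acceptable purity, and size the columns from its pilot yield in the existing strain.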